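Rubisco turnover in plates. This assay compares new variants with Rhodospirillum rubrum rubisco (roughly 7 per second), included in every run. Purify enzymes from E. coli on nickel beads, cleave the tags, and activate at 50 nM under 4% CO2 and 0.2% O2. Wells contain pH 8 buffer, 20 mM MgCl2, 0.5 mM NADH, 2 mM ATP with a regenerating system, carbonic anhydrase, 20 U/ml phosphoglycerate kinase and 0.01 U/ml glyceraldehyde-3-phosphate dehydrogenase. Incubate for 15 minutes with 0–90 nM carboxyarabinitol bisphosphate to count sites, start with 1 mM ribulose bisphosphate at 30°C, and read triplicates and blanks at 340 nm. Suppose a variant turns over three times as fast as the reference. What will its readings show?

I first check whether the coupling enzymes can keep up. Each carboxylation consumes two NADH, so 50 nM sites at 7 per second demand about 42 µM NADH per minute, and the faster variant about 126. Yet 0.01 U/ml glyceraldehyde-3-phosphate dehydrogenase supplies at most roughly 10 µM per minute. That is fourfold short even for the reference.

Could the inhibitor titration rescue the comparison? Rates will barely respond until most sites are blocked, at roughly 38 nM inhibitor for the reference and 46 nM for the variant. Tight binding should still put the endpoint near 50 nM, so I doubt the inhibitor itself is the problem, but a linear fit through that plateau would miscount sites.

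I therefore expect the variant to look about as fast as the reference. Both will lose at most roughly 0.06 absorbance units per minute per centimetre of path, an apparent turnover of 1.7 per second or less. I would raise the dehydrogenase to about 20 U/ml, then confirm that doubling it changes nothing and that the reference returns to roughly 7 per second.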